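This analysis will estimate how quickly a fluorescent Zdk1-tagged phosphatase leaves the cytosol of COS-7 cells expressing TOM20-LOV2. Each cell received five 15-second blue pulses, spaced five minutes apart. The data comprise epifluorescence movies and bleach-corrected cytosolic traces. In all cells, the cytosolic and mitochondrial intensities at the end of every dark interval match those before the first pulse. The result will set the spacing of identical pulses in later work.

All cells will enter a standard exponential analysis. Anchor aggregation can strand released cargo in the cytosol, which would call for a redesigned anchor and exclusion of cells that fail to recover. Here both compartments regain their starting values after every pulse, so recapture is complete and the construct will be retained. Each dark interval will be fitted to F(t) = P + A exp(−kt), with all parameters free. Half-times, ln(2)/k, will be summarized per cell, and later pulses will be separated by at least five half-times of the slowest cell.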